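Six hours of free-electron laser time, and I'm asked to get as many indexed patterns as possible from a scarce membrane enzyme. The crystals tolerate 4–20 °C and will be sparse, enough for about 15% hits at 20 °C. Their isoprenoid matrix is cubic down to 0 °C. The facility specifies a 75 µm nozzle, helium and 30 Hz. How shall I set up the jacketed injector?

With concentration and aperture fixed, it's tempting to think yield is fixed too. But a paste's thickness beyond an outlet also depends on how it deforms, and a thicker target puts more particles in the line of fire.

The jacket gives me a way to alter that. Defaulting to 20 °C for a tidy stream could cost me patterns, since tidy break-off leaves less lipid in the beam.

Cooled cubic phase can widen and heap up under the pulses, probably from stiffening, bringing up to roughly twice the hits. Some extra hits won't index, probably because they contain several crystals, but the total indexed should grow. It's hardly been tested across proteins, so I'll try short runs at 20 and 4 °C, compare merging on equal pattern counts, and, if quality holds, keep whichever indexes more frames per minute, however ugly the stream.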